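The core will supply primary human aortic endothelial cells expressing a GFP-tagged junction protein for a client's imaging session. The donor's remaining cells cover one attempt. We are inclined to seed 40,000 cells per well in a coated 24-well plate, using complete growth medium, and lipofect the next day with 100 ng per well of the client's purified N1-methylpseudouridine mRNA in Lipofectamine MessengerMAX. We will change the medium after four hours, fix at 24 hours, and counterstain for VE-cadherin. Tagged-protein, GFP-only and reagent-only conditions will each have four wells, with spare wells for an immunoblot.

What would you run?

Your choice of mRNA suits these cells. Primary endothelial cells often take plasmid poorly and react badly to it, whereas mRNA needs no nuclear entry. Innate immune activation could disturb junctions, but purified N1-methylpseudouridine RNA, a modest 100 ng dose and a medium change at four hours make that a small risk. MessengerMAX also tolerates complete medium, so I see no reason to starve the cells.

I looked hardest at whether there will be junctions to image. Your seeding density is roughly 21,000 cells per square centimeter, and these large, flat cells have two days to spread and divide before fixation. That should give extensive contacts, although a slow-growing donor might leave gaps. Seeding much more heavily would use scarce cells and could reduce uptake. Fixation at 24 hours is a reasonable compromise between allowing the fusion to reach junctions and losing expression as the RNA decays.

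The controls are not perfectly equivalent to the test wells. At equal mass, the shorter GFP transcript supplies more copies, and free GFP will probably be brighter. That would matter if you were comparing expression levels, but here it only needs to show successful delivery and the distribution of the tag alone. The reagent-only wells lack RNA, yet the GFP-only wells cover general effects of RNA delivery. Overexpression could mislocalize the fusion, but cell-to-cell variation should provide dimmer cells to image, with VE-cadherin marking their borders. The immunoblot can show whether the fluorescence is likely to come from intact fusion or cleaved GFP. None of these possibilities seems likely enough to justify spending the donor's last cells on optimization.

I would run the protocol as written, with the planned density, dose, timing and controls.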